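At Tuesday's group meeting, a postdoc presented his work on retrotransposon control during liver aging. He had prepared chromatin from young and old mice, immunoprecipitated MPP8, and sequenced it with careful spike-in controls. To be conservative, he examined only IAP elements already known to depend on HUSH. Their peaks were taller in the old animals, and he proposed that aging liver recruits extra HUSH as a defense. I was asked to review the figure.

My review accepted the increase in MPP8 but questioned its attribution. IAP elements attract TRIM28, with which MPP8 can associate outside HUSH. By choosing them, he had selected the very targets where more MPP8 can accompany less of the complex.

I asked for TASOR ChIP-seq at both ages, because that subunit identifies HUSH. Endogenously tagged mice would be best; failing that, he needs an antibody checked against TASOR-deficient material. I also asked for a TRIM28 map and for LINE-1 targets to be restored as their own category.

He should group the young animals' peaks by presence of TASOR, then by TRIM28, repeat family and H3K9me3, and compare log2(old/young) for both subunits within each group. Extra recruitment requires a TASOR increase. A TASOR decrease would reverse his conclusion, and a parallel MPP8 gain at TRIM28 sites lacking TASOR would point outside HUSH.

Whether liver behaves like embryonic stem cells in this respect is uncertain, and these profiles would test it. For now, his legend should claim increased MPP8 binding and leave HUSH occupancy undecided.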